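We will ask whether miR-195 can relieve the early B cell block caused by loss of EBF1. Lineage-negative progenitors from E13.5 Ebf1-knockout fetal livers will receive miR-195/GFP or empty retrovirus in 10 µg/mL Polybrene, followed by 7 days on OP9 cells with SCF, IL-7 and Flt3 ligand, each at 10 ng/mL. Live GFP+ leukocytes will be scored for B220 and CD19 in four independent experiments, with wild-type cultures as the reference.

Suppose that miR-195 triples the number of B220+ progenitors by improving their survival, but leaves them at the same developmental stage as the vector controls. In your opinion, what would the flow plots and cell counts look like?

I start with what the two stains report. B220 is a CD45 isoform that appears before B lineage commitment, and Ebf1-null progenitors can express it. CD19 depends on PAX5, downstream of EBF1, so the vector controls should contain B220+ CD19− cells and essentially no double positives. Keeping more of those cells alive would add events at the same position on the plot.

Could miR-195 switch on CD19 alone and imitate differentiation? A microRNA would have to do that indirectly, by repressing something else, in cells lacking the main activators of the gene. Better survival gives me no reason to expect it. I would check Pax5, Cd79a and V-to-DJ rearrangement if CD19+ cells appeared, but the possibility does not alter this prediction. Autofluorescent OP9 cells, which carry GFP in some sublines, could also give stray events, but the live leukocyte gate should remove nearly all of them.

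I also need to separate percentages from numbers. If B220+ cells made up, say, 60% of the GFP+ gate and only they tripled, they would rise to about 82%. If all the transduced cells survived equally better, they would stay at 60%. The plots could therefore look almost identical despite a large effect, so I would use counting beads and express yield per starting GFP+ cell.

I expect both knockout cultures to show a B220+ CD19− population, with the CD19+ quadrant at background, while the wild-type cultures show a clear B220+ CD19+ population. The miR-195 wells would contain three times as many live GFP+ B220+ cells, for example 30,000 against 10,000, with an unchanged or higher B220+ percentage and probably fewer dead cells. Any rare background events in the CD19 gate might rise in number along with the total, without forming a distinct population. I would read that as more progenitors held at the same block, with no rescue of differentiation.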